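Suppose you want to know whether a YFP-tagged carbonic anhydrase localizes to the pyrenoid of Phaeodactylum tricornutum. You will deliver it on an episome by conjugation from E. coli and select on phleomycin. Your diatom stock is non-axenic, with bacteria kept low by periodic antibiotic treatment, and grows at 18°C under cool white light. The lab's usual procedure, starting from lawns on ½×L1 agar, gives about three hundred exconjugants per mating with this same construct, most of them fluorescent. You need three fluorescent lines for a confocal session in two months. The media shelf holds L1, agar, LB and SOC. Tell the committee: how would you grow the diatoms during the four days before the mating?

I need three fluorescent lines, and the lab's procedure gives about three hundred exconjugants with this very construct, most of them fluorescent. Even a tenfold drop would leave enough. To change the growth step, I would need a reason to think my mating will be unlike those that already worked.

The resident bacteria are the obvious candidate, since they could compete with the donor or overgrow the diatoms. But they are kept low, ½×L1 offers them little organic carbon, and nothing suggests that this stock is dirtier than usual. Adding antibiotics to the lawns could carry drug into the mating and harm the E. coli. LB and SOC would feed the contaminants, so I would keep both out of the diatoms' growth plates.

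Liquid L1 might give more uniform cells, but it would change their physiological state and handling from the conditions behind that yield, to gain colonies I do not need. Growth on agar could favor oval cells over fusiform ones, and light or carbon supply could affect the pyrenoid. Those things matter at imaging, however, and the cells I image will be many divisions removed from these lawns. I would not expect four days of early growth to bias localization weeks later.

Timing is also comfortable. Colonies should appear in two to three weeks, leaving room for expansion and probably a repeat mating.

So I would grow them as the lab always does, spreading about 25 million cells from a healthy culture on each ½×L1 agar plate, without antibiotics, and keeping them at 18°C under the usual cool white light for four days. On the day of mating, I would look at a scraping under the microscope to confirm healthy cells and few bacteria, then harvest the lawns. I am very confident that this will supply three fluorescent lines in time for the confocal session.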